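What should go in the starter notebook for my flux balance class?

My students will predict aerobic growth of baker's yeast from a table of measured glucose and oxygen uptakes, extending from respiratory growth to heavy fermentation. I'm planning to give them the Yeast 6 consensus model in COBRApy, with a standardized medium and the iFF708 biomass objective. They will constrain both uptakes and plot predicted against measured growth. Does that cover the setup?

The version number matters here. With your medium and objective, Yeast 6 overshoots growth at high glucose-to-oxygen ratios even when both uptakes are constrained, because it runs a high-flux loop through mitochondrial aspartate transport. Students may reach for ATP maintenance, but changing it leaves the loop intact.

This line closes the relevant reaction and gives good correlation with measured growth:

`model.reactions.get_by_id("r_1117").bounds = (0, 0)`

Put it directly after the model loads, and have the class apply both uptake constraints to every row of the table.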